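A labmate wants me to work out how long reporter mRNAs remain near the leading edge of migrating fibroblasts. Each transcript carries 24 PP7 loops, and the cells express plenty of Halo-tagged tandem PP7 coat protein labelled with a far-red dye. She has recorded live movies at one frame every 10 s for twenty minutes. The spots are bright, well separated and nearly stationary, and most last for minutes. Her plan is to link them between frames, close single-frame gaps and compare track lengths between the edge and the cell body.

Would coat protein turnover spoil this? It would if I were timing individual proteins on one loop, where visits last seconds and the site keeps refilling. Then I would need sub-second frames, and I would judge tethering by qualifying visits over a few minutes. But these transcripts have 24 loops, so overlapping visits keep each spot lit, and the thing being timed is the RNA. Her frame rate suits that. I will link the spots, close single-frame gaps and compare durations as planned, with the ordinary allowances for bleaching and tracks cut short by the movie.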